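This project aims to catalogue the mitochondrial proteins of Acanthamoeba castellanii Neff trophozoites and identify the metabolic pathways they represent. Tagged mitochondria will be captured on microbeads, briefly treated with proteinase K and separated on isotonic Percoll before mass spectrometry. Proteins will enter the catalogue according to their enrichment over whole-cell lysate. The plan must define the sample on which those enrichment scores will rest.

Brief proteinase K treatment makes bead-purified Acanthamoeba mitochondria band at 35%/50% Percoll, one step below their untreated position, with both membranes intact in appearance by electron microscopy. Scores calculated from the conventional 25%/35% fraction would describe a sample lacking the main mitochondrial band and could distort the catalogue. All gradients will therefore include a 50% bottom layer, and we will locate the principal band before any fraction is removed. About 2 mL of that band, anticipated at 35%/50%, will be submitted for mass spectrometry and enrichment scoring.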